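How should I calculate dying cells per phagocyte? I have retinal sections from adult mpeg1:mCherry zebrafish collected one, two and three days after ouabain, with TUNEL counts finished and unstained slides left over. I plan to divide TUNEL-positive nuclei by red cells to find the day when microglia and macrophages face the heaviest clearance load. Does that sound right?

Dividing by red cells is customary, but it inflates your ratio. Many apparent macrophages lack mCherry during these days, despite virtually complete leukocyte labelling before injury. The gap may vary by day and shift your peak.

Stain your leftover slides for L-plastin and DAPI. Divide TUNEL counts by all L-plastin-positive cells with intact nuclei, ignoring mCherry and matching the region and retinal length. For each day, confirm on neighbouring sections that Mpx-positive neutrophils are rare and that H&E shows mainly vacuolated, debris-filled macrophages. If neutrophils are plentiful, subtract them from the denominator.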